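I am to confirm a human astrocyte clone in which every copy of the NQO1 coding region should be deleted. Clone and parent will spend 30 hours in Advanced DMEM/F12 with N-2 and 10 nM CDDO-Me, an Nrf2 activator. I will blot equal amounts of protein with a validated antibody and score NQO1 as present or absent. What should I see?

I'm adding an inducer to a medium that may do the inducing itself, which can make the addition look worthless. Protein digests do this in bacterial assays by delivering iron before any test carrier goes in. This neuronal medium can raise astrocytic Nrf2 activity enough to hide Keap1-directed drugs in co-culture, so to measure induction I would try Neurobasal/B-27.

But that error needs a drug-to-vehicle comparison, and I'm only scoring presence. It doesn't matter which stimulus produces the parent's band, and neither can induce a deleted gene. I'll keep the medium and run the blot as planned, expecting a band in the parent and none in a true knockout.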